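Dear colleague,

When a treatment alters two things that both affect your measurement, it is easy to give all the credit to the one you intended.

Botanists meet this when they dose buds for days with potassium iodide to clear hydrogen peroxide. Superoxide staining rises in the petals as well, by an unknown mechanism. Either change might reshape the cells, so comparing treated with untreated flowers cannot tell them what peroxide alone does. Now to your plan.

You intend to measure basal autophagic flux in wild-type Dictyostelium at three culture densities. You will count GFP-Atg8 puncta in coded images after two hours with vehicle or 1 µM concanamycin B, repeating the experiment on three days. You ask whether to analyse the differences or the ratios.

Either calculation inherits whatever the drug does. Your iodide is concanamycin, and your superoxide would be reporter on aggregates or other membranes, though the likeness is only one of logic. At two hours the drug can change counts in cells without autophagy, probably through side effects. Additional dots would swell both difference and ratio.

The botanists can stain for their second suspect. Yours is unidentified, so please take an atg1 knockout with the same reporter through a pilot at each density. Sample both strains half-hourly for two hours, with drug and vehicle. Go no shorter than the time needed for impaired lysosomes and dependable wild-type accumulation, and stop short of the knockout's first response, even at the cost of a partial block. At that one exposure, compare each day's log2 drug-to-vehicle ratios, and report the differences and both means as well.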